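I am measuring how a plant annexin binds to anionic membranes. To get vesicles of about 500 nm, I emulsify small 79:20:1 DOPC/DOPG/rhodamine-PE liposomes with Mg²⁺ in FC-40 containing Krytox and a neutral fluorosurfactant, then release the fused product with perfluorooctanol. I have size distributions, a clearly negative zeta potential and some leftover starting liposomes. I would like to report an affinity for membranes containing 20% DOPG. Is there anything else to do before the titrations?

Yes, measure the lipid composition of the released vesicles. The ratio you weighed out is a poor guide because fusion and release retain DOPC and rhodamine-PE only about a third as well as DOPG, possibly through loss into the oil. Your membranes could contain over 40% DOPG, and a negative zeta potential would be expected either way.

1. Confirm that fusion is efficient. A peak below 200 nm suggests unfused liposomes. Suitable starting conditions are 5.4 mM lipid and 20 mM Mg²⁺, with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant, homogenized at about 29,000 rpm for three minutes.
2. Run a pilot batch and its starting liposomes on LC-MS with internal standards.
3. Divide each lipid's final standardized signal by its initial one. Divide that ratio by the ratio for DOPG to get the relative retention, rᵢ.
4. Convert your target fractions, tᵢ, into starting fractions with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). This is the step that matters most. With r = 1 for DOPG and one third for the others, the DOPC, DOPG and dye weights are 237, 20 and 3. Dividing by 260 puts the starting DOPG at about 7.7%.
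5. Prepare batches around that estimate, perhaps at 5%, 8% and 11%. Watch the yield, since less DOPG can mean fewer vesicles.
6. Repeat LC-MS on the products and use the one nearest 20%. Also compare zeta potential with extruded standards of known DOPG content in the same buffer, remembering that residual Krytox or Mg²⁺ could shift it.

The one-third figure rests on a single formulation and the correction is untested, so the final measurement is essential. For your titrations, avoid calculating lipid concentration from rhodamine calibrated against the starting liposomes, as that would underestimate DOPG about threefold. If smaller vesicles would serve, extrusion preserves the ratio you mix.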